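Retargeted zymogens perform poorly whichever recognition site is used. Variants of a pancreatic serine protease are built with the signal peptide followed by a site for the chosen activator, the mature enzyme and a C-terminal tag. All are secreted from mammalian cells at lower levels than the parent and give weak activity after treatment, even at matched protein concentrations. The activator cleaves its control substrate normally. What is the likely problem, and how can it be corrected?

The likeliest problem is the feature all the variants share: the native propeptide has been replaced outright. It can contribute to folding and zymogen stability, as well as providing a good signal peptidase junction and holding the activation site clear of the enzyme. In chymotrypsinogen and some proelastases it is also disulfide-bonded to the enzyme body, so deleting it strands a cysteine. Misfolding would explain both poor secretion and low activity at matched concentrations.

I would restore the parent's propeptide, including any cysteine, and insert the new site between it and the mature enzyme. For trypsinogen, keep the whole propeptide with its acidic enterokinase segment, DDDDK. That segment may help related enzymes too, so it is worth testing as a variant. Enterokinase can still activate such constructs despite the insert, so check any proteases your samples contain. If the new site is long or poorly accessible, try a short flexible spacer on its upstream side. Where a tethered propeptide has to go, mutate its partner cysteine to serine.

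Check the other side of the junction before ordering. These enzymes need their exact mature N-terminus, usually isoleucine or valine, to tuck into the activation pocket. Any recognition-site residues or cloning scar left after cleavage will usually abolish most activity. Conversely, some activators cut poorly before these bulky residues, and cleavage of a control substrate does not test that. Also run each design through SignalP, since signal peptidase may now be cutting within the new site.

To distinguish these possibilities, run the parent and one or two variants on reducing and non-reducing gels, and obtain intact masses before and after treatment, deglycosylating if necessary. Disulfide-linked aggregates, or correctly cleaved but inactive protein, point to folding. Uncut material calls for better spacing or more activator, while an unexpected N-terminus calls for repairing the junction. Use the normally activated parent as the benchmark for specific activity, with an activator-only blank.

Before rebuilding the panel, test one recognition site with and without the propeptide, recording yield and activity per milligram separately, and try expression at 32°C. If the repair works, retest the rejected sites, since a good site can look poor in a bad scaffold. If secretion recovers but cleavage remains poor, move to an activator that tolerates the mature N-terminus, such as enterokinase, or try another protease scaffold if the activator is fixed.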